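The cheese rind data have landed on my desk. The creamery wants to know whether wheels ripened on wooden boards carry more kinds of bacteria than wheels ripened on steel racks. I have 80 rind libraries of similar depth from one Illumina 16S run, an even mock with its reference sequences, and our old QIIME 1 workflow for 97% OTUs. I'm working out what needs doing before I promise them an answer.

My first instinct is to turn up the abundance cutoff until the mock has the right count. But all its members are plentiful, so it would look fine long after I had started deleting scarce rind bacteria. The rinds have to inform the choice too.

I'll strip out PhiX and other non-16S reads, then cluster and check for chimeras. OTUs seen only once or twice in the entire table can go. My provisional filter will remove those summing to less than 0.00005 × total reads.

With 80 similar libraries, an OTU unique to one wheel needs about 80 × 0.005%, or 0.4%, of that wheel's reads. That is already demanding. I'll hide the shelving labels and list retained OTUs for every rind and the mock at a quarter, half, one, two and four times the cutoff. If believable OTUs abundant on a few wheels drop out, I'll lower it. Otherwise it stays.

Next I'll see whether all mock members were recovered and compare segments of the extras with the references. Patchwork sequences are chimeras, and matches to rind libraries point to contamination. A several-fold surplus means checking contamination and replacing the workflow. This probably matters most, since its uclust step can leave hundreds of bogus OTUs, against roughly a dozen or fewer from UPARSE, mothur with very rare sequences dropped, or a denoiser.

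Foreign reads in the mock will give me a rough leakage rate. I'll distrust trace detections of anything dominant elsewhere, since a whole-table filter keeps those.

Last, I'll rarefy to a common depth and see whether wood versus steel holds at every cutoff. The creamery gets a relative comparison, valid for these primers, this platform and this processing. I don't know the true richness, and 0.005% is only a convention, so if the answer flips I'll tell them.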